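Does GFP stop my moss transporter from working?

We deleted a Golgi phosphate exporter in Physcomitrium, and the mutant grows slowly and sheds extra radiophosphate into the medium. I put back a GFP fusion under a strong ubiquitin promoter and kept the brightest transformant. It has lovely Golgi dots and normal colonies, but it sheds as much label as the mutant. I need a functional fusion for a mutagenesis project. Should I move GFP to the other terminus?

Change the promoter before you move the tag. Your result could come from a perfectly good fusion.

Without the exporter, phosphate apparently stays in the Golgi lumen and gets secreted. With a large excess, a little protein can reach the plasma membrane, where it probably lets phosphate straight out. The two losses can be equally large, even with healthy colonies and mostly Golgi fluorescence. Keeping the brightest transformant favors this outcome.

The deciding experiment is to put the fusion into the mutant under its own promoter. Take at least two lines, measure their transcript levels relative to wild type, and assay them beside wild type, the mutant and your bright line. Load with tracer for about two hours, wash cold, and follow release into medium containing unlabeled phosphate. Compute medium counts / (medium counts + tissue counts). If that fraction is normal at native expression, your fusion works, and you should build your variants in that construct.

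Then investigate the bright line as a separate gain-of-function experiment:

1. Measure sulfate release in all the lines. If it is unchanged, general leakiness is unlikely.
2. Image native and bright lines at identical settings with a cell outline stain, searching for a faint fluorescent rim.
3. Compare brefeldin A with solvent alone. Start at 100 micromolar and check that your moss tolerates it. Loss by secretion should fall, while loss through protein already at the surface should be less sensitive. That second prediction is untested, and the drug disturbs other trafficking too.
4. Overexpress the fusion in wild type against an empty vector. A rise there cannot be failed complementation.

The surface explanation is inferred from imaging and solute specificity, without direct transport measurements. Not every Golgi transporter does this, and the expression threshold is unknown, so let these controls decide for your protein.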